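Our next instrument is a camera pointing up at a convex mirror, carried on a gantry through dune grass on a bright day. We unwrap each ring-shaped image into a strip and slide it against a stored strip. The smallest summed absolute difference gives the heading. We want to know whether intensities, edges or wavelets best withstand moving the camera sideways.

Set the sky to zero in both strips first, checking that your mask spares sand and that skyline contrast falls. Otherwise, bright sky probably makes pixels follow nearby, shifting silhouettes, while edges and wavelet details discard uniform sky automatically. At one degree per pixel, removing this handicap can carry pixels from about last place to a tie with edges, ahead of wavelets. An encoding earns credit only by beating that baseline. Look for a wavelet advantage around half a degree per pixel, because it depends on fine distant detail that smoothing destroys.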